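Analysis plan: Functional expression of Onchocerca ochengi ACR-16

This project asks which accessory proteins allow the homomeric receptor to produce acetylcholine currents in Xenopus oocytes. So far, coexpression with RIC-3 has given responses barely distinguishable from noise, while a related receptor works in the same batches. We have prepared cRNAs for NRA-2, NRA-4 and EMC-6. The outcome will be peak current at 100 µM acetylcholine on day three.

The primary analysis will compare receptor plus RIC-3 with three groups recorded that day, each receiving just one extra protein. NRA-2 and NRA-4 will be separated despite their reported partnership. A single pooled group could give a false negative, because individually useful helpers can reduce or eliminate current together. No candidate will therefore be rejected because a mixture containing it failed.

As this behavior is known mainly from one receptor, we will confirm our best group in another batch and then test further additions individually. Only combinations exceeding the best single addition will be retained.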